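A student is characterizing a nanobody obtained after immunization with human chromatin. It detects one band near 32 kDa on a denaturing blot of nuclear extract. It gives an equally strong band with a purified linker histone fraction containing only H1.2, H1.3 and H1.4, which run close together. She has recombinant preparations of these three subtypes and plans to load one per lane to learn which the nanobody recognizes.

**1. Testing one protein per lane is the standard approach. When does it fail?**

It fails when binding requires two partners. H2A and H2B, for example, migrate together and can apparently reassociate on a membrane, so a nanobody against their dimer can detect extract while missing both individual proteins.

**2. Does that concern apply to these candidates?**

No. The full signal appears in a fraction containing only H1 subtypes. Although they run close together, linker histones do not fold together into heterodimers as core histones do, and the fraction contains no other partner. There is no natural pair to reconstruct, so mixed lanes and partner overlays are unnecessary.

**3. How should she proceed and interpret the blot?**

She should follow her plan, loading equal amounts of each subtype beside the reactive fraction, checking transfer with Ponceau and including a control without nanobody. Any subtype that reacts is sufficient for binding, and several may react because their sequences are similar. If all three transfer well but stay blank while the fraction reacts, a modification absent from the recombinant proteins is a reasonable next hypothesis.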